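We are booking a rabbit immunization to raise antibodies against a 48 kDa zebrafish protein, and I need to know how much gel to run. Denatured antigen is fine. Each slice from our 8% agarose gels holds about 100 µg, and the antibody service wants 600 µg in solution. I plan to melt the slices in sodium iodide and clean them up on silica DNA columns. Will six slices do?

Run nine or ten, allowing for losing about a quarter, and add fresh DTT to about 1% before heating. Without it, much of your antigen will apparently bind the silica and resist elution, and DTT in the eluent alone will not fix that. Dissolve each gel volume in 10 volumes of 7.5 M NaI plus 4 of 3.75 M NaCl, rinse with absolute ethanol, and elute with 0.1% SDS in 20 mM Tris, pH 8. The benefit's size is uncertain, so measure the yield from one slice before you book.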